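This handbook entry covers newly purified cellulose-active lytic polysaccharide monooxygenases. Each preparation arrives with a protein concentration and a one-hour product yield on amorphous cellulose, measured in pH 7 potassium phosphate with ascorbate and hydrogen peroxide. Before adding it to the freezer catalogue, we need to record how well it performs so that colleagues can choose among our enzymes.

1. Record full progress curves in both phosphate and MOPS, matching pH and temperature. Phosphate hastens inactivation in some LPMOs, depressing yields while sparing initial rates.
2. List initial rate and total turnover separately for each buffer, because an endpoint confounds speed with lifetime.
3. Add fresh enzyme if consumption stops with peroxide left. A restart indicates inactivation.
4. Compare copper reduction by anaerobic stopped-flow fluorescence. Phosphate can slow it about tenfold, which costs product only when re-reduction is limiting, as expected with scarce ascorbate or substrate.
5. Test every enzyme, because the evidence is too sparse for family rules.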